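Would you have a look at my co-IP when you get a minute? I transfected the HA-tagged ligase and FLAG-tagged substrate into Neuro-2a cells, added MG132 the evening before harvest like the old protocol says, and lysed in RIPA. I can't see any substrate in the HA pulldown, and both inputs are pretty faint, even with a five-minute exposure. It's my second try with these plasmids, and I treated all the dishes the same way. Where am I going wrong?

My best bet is that overnight MG132 is killing your cells, leaving weak inputs, while RIPA disrupts whatever complex remains. In some cells, long, high-dose MG132 also lowers transgene mRNA, even from a CMV promoter, which could weaken both inputs.

1. Use 10 µM MG132 for only 4 to 6 hours. Include a DMSO dish, as stronger inputs there would implicate toxicity or reduced expression.
2. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease inhibitors, and wash in the same buffer.
3. If the DMSO inputs are also faint, check transfection with GFP and your antibodies with a known positive lysate. If both work, sequence the plasmids.

Probe the pulldown for HA to confirm that you captured the ligase, and include a substrate-only control. If inputs recover but binding doesn't, try a catalytically inactive ligase or DSP crosslinking, since these interactions are often fleeting.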